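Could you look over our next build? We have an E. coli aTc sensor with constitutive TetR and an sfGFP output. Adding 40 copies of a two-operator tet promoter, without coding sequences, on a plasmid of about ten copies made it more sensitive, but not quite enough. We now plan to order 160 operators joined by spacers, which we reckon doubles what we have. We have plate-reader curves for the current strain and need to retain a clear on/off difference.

I would hold that order, because it strengthens your decoy in two ways at once. You are doubling the count and also taking the operators out of promoters. Bare, spaced operators sequester TetR more effectively, so even 80 should give you a lower midpoint, more leak and less fold induction than your present 80. With 160, you could lose much of your on/off difference.

Promoters can initiate transcription without a coding sequence, which may interfere with TetR binding. That remains a hypothesis, and there is no general exchange rate between the designs. Here is how to find yours.

1. Build bare arrays of 10, 20, 40 and 80 operators in your current backbone. Vary the spacers within 10–30 bp, leave out sigma factor binding elements, and finish with a terminator.
2. Compare them with 5, 10, 20 and 40 promoters. Sites per cell equal repeats × operators per repeat × plasmid copies, so both series span about 100–800. A few thousand sites can flatten the response, depending on how much TetR you make.
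3. Include the empty backbone, since it can affect growth and fluorescence by itself.
4. Measure all strains together, with zero aTc, a saturating dose and a dilution series reaching well below your present one.
5. Fit f(I) = αk + kIⁿ/(Kⁿ + Iⁿ). Here I is aTc, αk is leak, k is amplitude, K is the midpoint and n is steepness. Leave K unreported wherever the response is almost flat.
6. Graph K, leak and fold induction against sites per cell, separately for each design. Read relative potency from the counts that produce the same effect, and take the shortest array that meets your sensitivity and contrast targets.
7. Passage that construct in a recA-deficient host and check its length by restriction digest. Check your existing array too, since long repeats can shrink. Finally, run flow cytometry, because repressor decoys tend to increase noise.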